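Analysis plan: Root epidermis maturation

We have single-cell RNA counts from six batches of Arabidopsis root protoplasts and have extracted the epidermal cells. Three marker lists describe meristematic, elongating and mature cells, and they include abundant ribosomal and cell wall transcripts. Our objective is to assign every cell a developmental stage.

Stages will be assigned by the highest Adjusted Neighborhood Scoring value. Standard binned controls match abundant markers poorly, creating list-specific offsets that can collapse neighboring stages into one label.

We will pool all batches, rank genes by mean log-normalized expression, and discard markers in the top 50. Each remaining marker's controls will be the 100 consecutive genes, excluding its own list, whose average is nearest its mean. A cell's score will be marker expression minus mean control expression, averaged over the list. Each score should average approximately zero across cells.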